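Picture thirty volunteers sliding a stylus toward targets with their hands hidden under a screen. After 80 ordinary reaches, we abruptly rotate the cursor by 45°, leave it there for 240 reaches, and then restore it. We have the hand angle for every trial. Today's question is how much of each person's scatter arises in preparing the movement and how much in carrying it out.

Fit a two-rate model by Kalman-filter likelihood, but let fast planning variance grow with the fast state: s² + κ²x_f². Holding it constant can inflate execution variance by about half and hide most fast planning variance.

Could errors be raising execution noise instead? Fit that alternative too. AIC evidence is modest, so subtract each person's noise-free model trajectory and track lag-one autocovariance in 21-trial windows. Average across people and compare with each model's simulations. Planning noise lingers, lifting autocovariance during early learning. Execution noise triggers opposite corrections, pushing it down.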